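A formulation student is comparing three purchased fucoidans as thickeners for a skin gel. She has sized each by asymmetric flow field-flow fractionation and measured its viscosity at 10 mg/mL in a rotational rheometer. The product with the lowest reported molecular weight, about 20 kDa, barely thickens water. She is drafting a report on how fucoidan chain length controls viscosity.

A quick report would blame short chains for the behavior of a powder that might contain no fucoidan.

**1. Why does the 20 kDa reading not settle what she tested?**

Sizing does not identify a substance. Even a product consisting essentially of mannitol can return a polymer-like value, and it would be expected to add little viscosity.

**2. What should she measure in each lot?**

She needs agreeing evidence of fucose and sulfate in the powder as received. Infrared should show sulfate at 1210–1260 cm⁻¹. After hydrolysis of 10 mg in 2 M trifluoroacetic acid at 120 °C for two hours, anion-exchange chromatography with pulsed amperometric detection should show substantial fucose per gram. Her standards should also cover glucose, mannitol and uronic acids. Combustion analysis gives sulfates per sugar as 2.25 × (%S/%C), provided residues have six carbons and all sulfur is bound sulfate.

**3. Which products can stay in her chain-length comparison?**

Only confirmed fucoidans can stay. She should replace any lacking fucose or sulfate and describe any dominated by other components as a mixture.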